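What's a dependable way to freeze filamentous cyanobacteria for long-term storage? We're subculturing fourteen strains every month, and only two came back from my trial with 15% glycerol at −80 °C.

Switch to 5% methanol or 5 to 8% DMSO, cool slowly, and store in liquid nitrogen vapor if you can. Glycerol protects many cyanobacteria poorly. Try both alternatives on each strain, since preferences differ.

- Harvest healthy, actively growing cultures and gently break up clumps. For akinete formers, also freeze an older culture.
- Resuspend in fresh growth medium with cryoprotectant, dispense 1 mL per vial, and leave for about 10 minutes in dim light.
- Cool at about 1 °C per minute in a freezing container at −80 °C, then transfer to nitrogen. If you only have the freezer, favor DMSO and check viability yearly.
- Thaw quickly in a 35 °C bath, just until the ice disappears. Dilute tenfold, spin gently and resuspend in fresh medium, collecting buoyant strains on a filter instead.
- Keep cultures dark overnight, then in low light for a week. Allow four to six weeks before giving up, because bleached cultures often regrow from a few filaments.

Freeze at least six vials per strain, and keep subculturing each until a test vial has regrown. Check recovered cultures under the microscope, as accompanying bacteria can flourish on lysed cells. Any strains that won't freeze can usually be kept on agar slants in dim light at 15 to 20 °C, with transfers about every three months.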